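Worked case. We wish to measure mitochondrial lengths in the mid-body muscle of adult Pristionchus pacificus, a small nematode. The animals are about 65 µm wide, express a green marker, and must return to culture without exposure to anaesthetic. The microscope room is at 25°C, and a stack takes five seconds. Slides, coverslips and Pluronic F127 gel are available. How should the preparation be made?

Begin with the fact that a living body will lie between two surfaces. Its movement may change sharply over a small range of separations, all of which look much alike. Fruit flies, for example, take different paths when their lid drops from three millimetres to two, although they still walk freely. Females are affected more, probably because they are bigger.

Here the separation is between slide and coverslip. A worm that looks pinned may still slide, smearing short mitochondria into apparently long ones.

For numbers we must borrow from adult C. elegans. Its five-second displacement in 30% F127 is around 120 µm without compression, 24 µm in a 40 µm gap, and 1–2 µm in a 30 µm gap, which it tolerates well for short sessions. Even in that species laboratories report mixed results, so the transfer needs testing.

Choose polystyrene beads 0.4–0.5 times the body width, here 30 µm. Avoid going much smaller, since 15 µm beads burst C. elegans adults. Suspend them in cold 30% w/v F127, seat the coverslip on one layer and let the gel set. Measure landmark displacement in several animals, limit imaging to ten minutes, and confirm that released worms thrash like unmounted ones.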